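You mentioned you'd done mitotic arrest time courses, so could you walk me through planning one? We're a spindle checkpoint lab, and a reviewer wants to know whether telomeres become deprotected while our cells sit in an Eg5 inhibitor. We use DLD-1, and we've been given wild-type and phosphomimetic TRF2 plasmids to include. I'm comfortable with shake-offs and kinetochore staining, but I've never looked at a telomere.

I'd use γH2AX staining plus telomere FISH on cytospun chromosomes, called the meta-TIF assay.

1. Make stable vector, wild-type and phosphomimetic lines with matched, near-endogenous TRF2 expression, since excess TRF2 suppresses deprotection. Ideally, deplete endogenous TRF2 and use resistant constructs. Parental cells answer the reviewer's main question, so start there.

2. Add your inhibitor (for STLC, 5 to 10 µM) for 2 h, shake off, and keep those cells in drug. Harvest at 2, 6, 12 and 18 h total, stopping earlier if most die or slip.

3. Swell in 0.2% KCl and 0.2% trisodium citrate for 5 to 10 minutes, cytospin, fix in 4% formaldehyde for 10 minutes and permeabilise.

4. Stain for γH2AX, then fix again so the antibodies survive FISH. Dehydrate through ethanol, add telomere PNA probe in 70% formamide hybridisation buffer, heat at 80°C for 5 minutes and hybridise overnight at room temperature. Wash and add DAPI.

5. Count γH2AX-positive chromosome ends blind in 30 to 50 spreads per condition, across three experiments. Deprotection normally appears as a rise after about four hours, so the 2 h sample reflects damage inherited from interphase.

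6. Score untreated interphase nuclei from every line too, because some TRF2 phosphosite mutants appear to shorten that lag. If yours matches wild type in interphase but exceeds it at 2 h, subtracting that baseline would probably understate its mitotic damage.

Include TRF2 knockdown as a staining control and 100 ng/ml colcemid for comparison. If FISH proves troublesome, a TRF1 antibody fits your kinetochore protocol. Avoid 53BP1, which isn't recruited during mitosis.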